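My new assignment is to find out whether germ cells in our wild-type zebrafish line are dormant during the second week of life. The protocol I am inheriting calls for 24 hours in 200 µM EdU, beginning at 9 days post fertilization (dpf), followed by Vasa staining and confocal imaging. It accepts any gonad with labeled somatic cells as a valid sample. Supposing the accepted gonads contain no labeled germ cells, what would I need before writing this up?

The acceptance rule checks one cell type while my claim concerns another. At this age and exposure, germ cells can be multiplying and still come out blank next to well-labeled soma. The rule tells me only that EdU got in and the detection chemistry worked. I won't simply raise the concentration, since I don't know whether the cells incorporate EdU poorly or are stalled by it.

First, I need to see how the assay behaves here, as results differ from lab to lab. I will put about ten wild types through our protocol from 10 to 11 dpf, keep siblings in vehicle alone, and stain both sets for EdU, Vasa and phospho-histone H3 (pHH3).

Second, and most important, I need to know whether the population grows. I will collect untreated siblings at 8, 10, 12 and 14 dpf and count germ cells through each entire gonad, with optical sections 5 µm apart, taking care to count each cell once. An increase from 10 to 12 dpf without germ cell labeling would expose a false negative.

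Third, I will stain larvae that have never seen EdU. They will go into 4% paraformaldehyde overnight at 4°C, followed by Vasa staining and pHH3 detection with an HRP-conjugated secondary and tyramide. A no-primary sample will show background. I will call a germ cell positive when signal fills its nucleus. Scored that way, about half can be positive at 10 dpf, but far fewer at 8, so ages must be tightly matched. I will not convert that percentage into a division rate.

Should the germ cells label reliably, I will stay with EdU, cutting the exposure if it depresses their pHH3 or numbers. Flat counts with little pHH3 would make dormancy plausible, and I would repeat at a clearly growing stage. If counts climb while only the soma labels, I will report proliferation from counts and pHH3.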